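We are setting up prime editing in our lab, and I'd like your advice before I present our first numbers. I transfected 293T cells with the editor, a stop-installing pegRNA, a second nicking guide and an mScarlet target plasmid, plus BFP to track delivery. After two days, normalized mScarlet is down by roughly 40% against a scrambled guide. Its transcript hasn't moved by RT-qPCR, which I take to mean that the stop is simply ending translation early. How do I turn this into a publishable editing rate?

Your only reference is a scrambled guide, which never delivers the editor to mScarlet. Bringing a nickase to a reporter can itself cost some protein, with no edit made, so your 40% probably overstates the rate. The steady transcript fits your explanation, but it fits this background too, which can occur at normal mRNA levels for unknown reasons. BFP accounts for delivery and cannot be relied on to cancel it.

Here is what I would run.

1. Prepare replicate transfections of three groups with matched DNA amounts. Keep your scrambled and editing groups, and add one in which Cas9 H840A without reverse transcriptase replaces the editor. It must receive both your pegRNA and your second nicking guide. Any new pegRNA will need its own version of this group.
2. Split each sample at around 48 hours, using part for cytometry and part for DNA. If you later move to a genomic target, harvest at around 72 hours.
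3. Amplify the target and sequence it deeply. The rate to publish is the number of reads with precisely the intended change divided by the number of aligned reads. Give the indel frequency separately.
4. Label the mScarlet-to-BFP ratios N for scrambled, K for nickase and P for editor. Calculate overall loss as 1 − P/N and background as 1 − K/N, then estimate the loss tied to editing as 1 − P/K.
5. Compare that estimate with sequencing in each replicate, and quote sequencing wherever they part. The estimate is unvalidated, and supposes multiplying effects, equal background from both enzymes, and no fluorescence from edited plasmids.

Even a modest background can make low editing look about twice as good, although it may not explain your entire gap, and you should not borrow anyone else's correction factor. If your talk comes first, present a 40% fall in protein and explain that editing has yet to be measured and is probably less.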